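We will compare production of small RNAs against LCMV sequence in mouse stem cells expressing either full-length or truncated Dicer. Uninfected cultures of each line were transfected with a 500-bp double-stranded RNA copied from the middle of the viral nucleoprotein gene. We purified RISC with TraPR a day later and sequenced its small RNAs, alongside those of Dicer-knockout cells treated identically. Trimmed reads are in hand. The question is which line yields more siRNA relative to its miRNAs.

**Planned analysis**

We will use a conventional count by length. That count can overestimate siRNAs during LCMV infection, when the virus generates abundant terminal fragments bearing a non-templated 5′ G. Those fragments appear largely Dicer-independent, persist through RISC purification, and extend from a 20-nt peak into the siRNA range. Our cultures are uninfected and received only internal sequence, so they have no source of such fragments and need no separate tally.

Reads of 18–32 nt will be aligned to the mouse genome plus the transfected sequence, with each read counted once. All 21–23-nt reads matching either strand of the duplex will enter this calculation, whatever their first base:

Abundance = 1,000,000 × duplex-derived 21–23-nt reads ÷ host miRNA reads.

We will report each replicate and compare the two Dicer-expressing lines. Because transfected RNA can also simply degrade, we will plot lengths by strand and look for a peak near 22 nt that is missing from the knockout. If there is no peak, we will describe the counts as candidate siRNA-sized reads.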